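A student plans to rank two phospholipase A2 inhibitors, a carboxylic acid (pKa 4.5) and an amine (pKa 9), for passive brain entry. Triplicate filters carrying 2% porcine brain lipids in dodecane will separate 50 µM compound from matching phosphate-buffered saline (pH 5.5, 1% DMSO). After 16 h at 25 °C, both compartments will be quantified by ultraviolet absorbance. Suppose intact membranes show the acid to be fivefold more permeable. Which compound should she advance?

Passive passage through this lipid layer is carried mainly by the uncharged form of each compound. The important risk is therefore the buffer, because the assay runs at pH 5.5 whereas blood at the brain barrier is at pH 7.4.

At pH 5.5, the acid is about 9% neutral and the amine about 0.03% neutral. At pH 7.4, these fractions become about 0.13% and 2.5%. Moving to physiological pH thus lowers the acid's permeable fraction about 70-fold and raises the amine's about 80-fold. The ratio shifts roughly 5,600-fold, when only fivefold is needed to erase the acid's lead. Indeed, the amine achieves a fifth of the acid's permeability with almost 300 times less neutral material, implying that its neutral form crosses far more readily.

Simple scaling predicts a roughly thousandfold advantage for the amine at pH 7.4. The measured advantage could be much smaller because unstirred water layers cap fast transport, but that would compress the difference without restoring the acid's lead. The dodecane membrane and room temperature are also imperfect models of brain endothelium, although they are reasonable for passive ranking and unlikely to offset so large a pH effect.

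She should provisionally advance the amine, since the ranking is expected to reverse under physiological conditions. She should confirm this with both compartments at pH 7.4, checking mass balance for membrane retention and adding an earlier time point in case the amine approaches equilibrium before 16 hours.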